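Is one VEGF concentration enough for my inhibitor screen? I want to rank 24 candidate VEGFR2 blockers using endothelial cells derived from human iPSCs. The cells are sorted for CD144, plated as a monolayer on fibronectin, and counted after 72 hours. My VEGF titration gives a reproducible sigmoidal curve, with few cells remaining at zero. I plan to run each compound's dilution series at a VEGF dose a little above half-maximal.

Yes, that design suits your question.

A single medium becomes misleading when stem cell spheroids differentiate into endothelial and mural cells together in a gel. Those cultures build networks even without added VEGF and FGF2, probably by making their own factors. Supplements mostly change how the vessels form, and drug responses can differ sharply, so such screens need both supplemented and basal conditions.

You have sorted endothelial cells in a monolayer, and their number clearly depends on the VEGF you supply. There is no network assembling within a spheroid for you to overlook. Duplicating the whole screen without VEGF would mostly give you wells with too little signal to inhibit.

Use your chosen dose throughout, with vehicle, no-VEGF and reference inhibitor controls on every plate. Calculate percent inhibition as 100 × (vehicle count − treated count)/(vehicle count − no-VEGF count). Fit concentration-response curves, rank by IC50, and repeat with independent cell batches. As with any cell count assay, check the leading compounds for general cytotoxicity before attributing their effects to VEGFR2.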